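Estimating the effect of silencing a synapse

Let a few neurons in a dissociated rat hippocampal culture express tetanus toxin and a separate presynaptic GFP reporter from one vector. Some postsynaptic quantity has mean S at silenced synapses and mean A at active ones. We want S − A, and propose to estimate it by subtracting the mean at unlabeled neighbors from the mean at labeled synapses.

Labeled terminals are silenced, giving S. However, many terminals without intact VAMP2 are unlabeled, even under strict cutoffs. If a fraction f of neighbors are silenced and behave like labeled synapses, neighbors average fS + (1 − f)A. Subtraction then yields (1 − f)(S − A), which understates the effect.

GFP cannot reveal f, but omitting toxin eliminates toxin silencing. That argument, rather than any experimental comparison of designs, motivates separate controls. Give sister cultures reporter-only virus, match infection and imaging ages, and subtract their mean at labeled synapses instead.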